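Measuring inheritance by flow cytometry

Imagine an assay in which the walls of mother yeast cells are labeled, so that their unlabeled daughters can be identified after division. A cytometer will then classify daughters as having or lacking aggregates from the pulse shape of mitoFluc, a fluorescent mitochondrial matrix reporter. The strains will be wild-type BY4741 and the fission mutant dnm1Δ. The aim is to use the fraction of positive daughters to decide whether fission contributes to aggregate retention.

A cytometer trace does not reveal the shape of the mitochondria in the mother, and the interpretation depends on that shape. In BY4741 expressing mitoFluc, dnm1Δ mothers carry aggregates mainly in mitochondrial nets, and fewer buds inherit them. Cells lacking both DNM1 and the fusion gene FZO1 have tubular mitochondria and pass on aggregates more often than wild type. Neither mutant carries out fission or fusion. Counting more daughters would only make a misleading comparison more precise.

Before the run, examine a sample of each culture under a microscope with a mitochondrial marker. Record the shape, locate the aggregates and count the buds receiving them. A single mutant with tubules can stand alone. Where there are nets, as expected in this strain, include dnm1Δ fzo1Δ in the cytometry.

For each strain, calculate positive daughters as a fraction of all daughters. Use the microscope images to compare cells with matched aggregate numbers, because inheritance increases with number.

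Retain dnm1Δ in the report, since it alone lacks just a fission gene, and assign the double mutant's result to the combined loss of fission and fusion.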